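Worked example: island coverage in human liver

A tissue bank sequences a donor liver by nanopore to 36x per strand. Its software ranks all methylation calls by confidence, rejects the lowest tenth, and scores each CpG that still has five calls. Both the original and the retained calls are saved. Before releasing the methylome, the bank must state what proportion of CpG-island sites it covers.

Count the losses directly, because mean depth conceals them. Rejected calls concentrate at particular sites, apparently mostly unmethylated ones, and can leave roughly a tenth of island positions unscored even at this depth. For each site, obtain the original count N and the retained count V. Divide the number having N ≥ 5 and V < 5 by all island sites. Report the fraction with N < 5 separately, and subtract both from one to obtain coverage. Repeat for other genomic contexts. The one-tenth estimate is tentative, so publish the counted value.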